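Under the microscope, a fly S2 cell given MG132 just as its chromosomes part will calmly finish dividing. The same treatment stops some human cells on the spot. Yet the drug can arrest the fly cells too, given a head start of 30–60 minutes, probably because it enters them slowly. I tell you this because timing learned in a quick system can make a slower one seem incapable. Now to your plan.

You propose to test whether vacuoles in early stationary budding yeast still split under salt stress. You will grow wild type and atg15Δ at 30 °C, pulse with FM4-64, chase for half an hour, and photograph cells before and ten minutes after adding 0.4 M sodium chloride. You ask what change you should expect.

Your half hour was worked out in growing cells, much as that dosing time was in human ones, and older cells need not keep to it. The dye, like the drug, may not have done its job when the event you care about begins. I expect surface signal and endosomal dots before the salt, and more of the same afterwards. You might decide that these vacuoles cannot respond, when you had scarcely labelled them.

Give the dye its own head start. At this stage wild type wants about three hours, and atg15Δ, like pep4Δ, is often only partly labelled by then. We don't know why, or whether waiting longer fully cures it. Please try three, four and five hours without salt, in each culture's spent medium, and find when each strain shows dependable rims. Stagger the pulses so that both meet the salt at the same age, with an extra wild-type sample on the mutant's schedule. If the mutant never labels cleanly, follow its vacuoles by transmitted light.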